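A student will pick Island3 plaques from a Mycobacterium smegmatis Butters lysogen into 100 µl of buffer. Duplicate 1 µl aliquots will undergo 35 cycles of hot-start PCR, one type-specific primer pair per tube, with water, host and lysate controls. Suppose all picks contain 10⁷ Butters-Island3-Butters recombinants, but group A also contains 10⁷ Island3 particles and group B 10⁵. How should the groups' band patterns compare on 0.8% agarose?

The two groups should show the same pattern, with both the recombinant band and the Island3 band in every pick. The Island3 band may be somewhat fainter in group B, but it should be clearly visible.

Island3 makes up only about 1% of the phage in group B, so it is reasonable to ask whether PCR could miss it and make those plaques look pure. That depends on how many copies reach the tube. A 1 µl aliquot holds one hundredth of the pick, giving about 10⁵ recombinant genomes in either group, with 10⁵ Island3 genomes in A and 10³ in B. A thousand copies is far too many to miss through chance sampling, and the initial heating releases DNA from the particles. Even at 1.8-fold amplification per cycle, 35 cycles could yield roughly 10¹² molecules, or hundreds of nanograms of a typical product, when a few nanograms are visible on a gel. Each primer pair also has its own tube, so amplification of the abundant recombinant cannot use up the reagents needed for Island3.

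The hundredfold difference delays group B by only about seven or eight cycles, and much of that gap closes as the reactions approach their plateau. With the controls behaving as expected, both groups will therefore be scored as mixed plaques, and band brightness will not reveal how different their proportions are.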